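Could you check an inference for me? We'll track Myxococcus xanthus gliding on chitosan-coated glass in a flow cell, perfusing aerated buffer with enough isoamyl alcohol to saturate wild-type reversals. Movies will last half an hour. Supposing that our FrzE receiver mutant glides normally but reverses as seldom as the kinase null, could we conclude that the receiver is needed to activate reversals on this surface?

Oxygen starvation is the common fear in a chamber, but your aerated flow takes care of that.

Notice instead that you'd be judging a disabled negative regulator at full stimulation, by the frequency of a repeated event. Such a frequency can fall at both extremes of signaling, so two equally quiet strains may be in opposite states. Your null lacks signal, while your receiver mutant, unrestrained and bathed in alcohol, may have a surplus. You could end up reporting an inhibitor as an activator.

So the conclusion wouldn't follow. On carboxymethylcellulose, receiver mutants out-reverse wild type under weak stimulation and almost cease under strong, probably because they over-signal. Whether gliding on chitosan follows suit needs checking. Run all three strains from zero to saturation, with extra points near half the saturating dose, and look for crossing curves. Then remove the amplifier FrzZ from the receiver mutant and repeat your original dose. Restored reversals would point to excess signal, since weakening an already inadequate signal shouldn't help.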